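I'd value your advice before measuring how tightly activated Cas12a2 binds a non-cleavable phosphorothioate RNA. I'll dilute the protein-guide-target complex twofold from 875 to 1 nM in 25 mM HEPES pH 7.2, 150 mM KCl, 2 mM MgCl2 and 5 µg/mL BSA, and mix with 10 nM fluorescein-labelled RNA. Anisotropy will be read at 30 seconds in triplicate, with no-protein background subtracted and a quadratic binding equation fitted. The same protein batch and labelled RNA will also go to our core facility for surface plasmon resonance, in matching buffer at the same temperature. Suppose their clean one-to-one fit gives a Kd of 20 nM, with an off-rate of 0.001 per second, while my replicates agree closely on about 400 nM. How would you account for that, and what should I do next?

I'll start with the materials. Fluorescein and the sticky phosphorothioate backbone can alter binding, but both methods use the same RNA and protein batch. With only 5 µg/mL BSA, dilute complex could adsorb to tubes, yet I'd need to lose about 95% at hundreds of nanomolar, which seems unlikely.

That leaves the wait. The SPR numbers imply an on-rate of 0.001 divided by 20 nM, or 50,000 per molar per second. At 20 nM complex, equilibration has a half-time of roughly six minutes, so almost nothing has bound by 30 seconds. Half the RNA binds in that time only when the concentration reaches 0.69 divided by (50,000 × 30), about 460 nM. That is very nearly your result, and consistent timing would make it highly reproducible.

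I'd conclude that your 400 nM reflects incomplete association and that the Kd is probably near 20 nM. Reread the titration over time, allowing at least an hour, about five dissociation half-lives, and confirm that the midpoint has stopped moving at two hours. Keep the quadratic fit, use a sealed low-binding plate, and check on a gel that the RNA survives the longer incubation, since phosphorothioates can be cut slowly.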